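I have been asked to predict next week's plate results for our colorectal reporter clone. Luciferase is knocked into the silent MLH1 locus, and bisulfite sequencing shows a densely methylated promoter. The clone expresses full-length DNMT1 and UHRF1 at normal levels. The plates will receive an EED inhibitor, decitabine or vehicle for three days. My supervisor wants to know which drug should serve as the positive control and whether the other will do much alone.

My instinct is that dense methylation will keep this gene quiet under EED inhibition. Is there any reason to distrust that here?

There would be if the cells made only a little truncated DNMT1. Such cells can keep their methylation yet respond roughly tenfold or more to a histone-directed inhibitor, possibly because the shortened protein is poor at recruiting repressors. But this clone has a normal amount of full-length DNMT1, so that concern does not apply. Demethylation generally has to come first in cells like these.

I will therefore use decitabine as the positive control and predict little induction from the EED inhibitor alone. For each drug, I will divide the mean treated signal by the mean vehicle signal from the same plate. I won't promise a particular fold change for decitabine, because that depends on the locus and the reporter background. A short dose series will show which concentration gives a usable assay window. The plates can go ahead as planned.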